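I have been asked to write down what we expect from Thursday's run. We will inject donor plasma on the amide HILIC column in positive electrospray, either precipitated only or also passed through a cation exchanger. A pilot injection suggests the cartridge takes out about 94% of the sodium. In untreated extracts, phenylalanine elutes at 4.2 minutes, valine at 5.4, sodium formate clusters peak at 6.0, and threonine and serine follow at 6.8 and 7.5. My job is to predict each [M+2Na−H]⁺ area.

What stands out is that threonine and serine elute just behind sodium, in the tail of a broad band that suppresses ionization. My first instinct was to mark every adduct as falling, but that considers only sodium supply.

Area is roughly proportional to recovery × ionization efficiency × adduct fraction. The cartridge should lower the last term, but it can raise efficiency by more, and the leftover sodium can still form adducts. Their signal is probably limited more by suppression than by a shortage of sodium.

So I will predict increases for threonine and serine, a decrease for early, less polar phenylalanine, and possibly no change for valine. I won't promise sizes, since the evidence is thin and doesn't separate polarity from retention.

To check, I will compare absolute adduct and protonated areas separately between matched extracts. I will also infuse labelled amino acids after the column while injecting both extracts and solvent, then plot 100 × (extract signal / blank signal) − 100. Less negative values at 6.8 and 7.5 minutes after cleanup would support my reasoning.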